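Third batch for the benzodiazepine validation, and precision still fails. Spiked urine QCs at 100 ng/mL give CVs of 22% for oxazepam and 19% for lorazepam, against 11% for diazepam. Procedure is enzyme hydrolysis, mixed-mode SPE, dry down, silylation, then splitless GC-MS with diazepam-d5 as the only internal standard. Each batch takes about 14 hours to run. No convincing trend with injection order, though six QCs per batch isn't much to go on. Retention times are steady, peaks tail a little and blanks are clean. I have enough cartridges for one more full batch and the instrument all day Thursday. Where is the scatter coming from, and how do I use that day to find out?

Variable silylation is likeliest. Oxazepam and lorazepam need it, while diazepam-d5 doesn't and so can't correct for it. Inlet activity comes next, then SPE recovery. Hydrolysis efficiency matters only if you spiked glucuronides.

On Thursday, fit a fresh liner, trim the column and interleave six injections from each set:

- Reinject pooled, derivatized extract. Scatter implicates injection, while drift suggests derivative decay or changing inlet activity.
- Derivatize aliquots of pooled eluate separately. Added scatter implicates drying or silylation.
- Extract QCs individually. Further scatter implicates SPE, so check loading pH and use fresh eluent.

For silylation, dry completely and use fresh BSTFA with 1% TMCS at 70 °C for 30 minutes. Order oxazepam-d5 and lorazepam-d4 now, since adding them before hydrolysis covers all three causes, plus cartridges for revalidation.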